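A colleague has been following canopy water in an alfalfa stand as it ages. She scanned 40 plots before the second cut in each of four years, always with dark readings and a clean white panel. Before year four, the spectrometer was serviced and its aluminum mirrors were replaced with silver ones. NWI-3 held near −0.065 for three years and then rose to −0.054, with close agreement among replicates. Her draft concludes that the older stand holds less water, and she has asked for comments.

The conclusion is not yet supported, because the rise coincides with the new mirrors. Changed optics can offset a 970 nm index despite careful panel readings, and every replicate would share that offset. An error of roughly 2% in R970/R880 would explain the whole step. Such offsets are poorly documented, so she must measure her own.

She needs simultaneous readings of wet through dry alfalfa with both configurations, using identical geometry, panel and smoothing. She should plot old minus new against each pair's mean, then add the mean difference to year four if it is constant, or convert by Deming regression if it trends. After verifying the correction on withheld plots, she can claim only a change larger than the calibration and sampling uncertainty combined.

That overlap belonged before the service. A borrowed unit with aluminum mirrors would only approximate her original. Without valid pairs, the draft should say that year and optics are confounded, and retain the first three years and the comparisons within each session.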